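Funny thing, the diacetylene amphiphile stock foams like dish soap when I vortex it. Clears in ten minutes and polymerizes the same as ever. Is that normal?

Yes, that's normal. An amphiphile is a surfactant, so it collects at the air and water interface and stabilizes bubbles much as dish soap does. Foam that clears in ten minutes, with polymerization unchanged, gives you no reason to remake the stock.

The only practical catch is pipetting, since bubbles throw off your volumes and scatter light in a cuvette or plate. Let it settle and draw from below the surface, or give the tube a brief spin if you're in a hurry. Swirling or gently pipetting up and down will avoid most of the foam next time.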